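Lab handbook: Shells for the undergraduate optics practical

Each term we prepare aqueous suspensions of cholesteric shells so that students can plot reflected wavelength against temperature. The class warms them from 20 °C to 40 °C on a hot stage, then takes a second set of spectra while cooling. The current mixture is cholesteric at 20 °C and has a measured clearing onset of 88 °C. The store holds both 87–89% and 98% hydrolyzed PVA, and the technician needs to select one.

Use the ordinary 87–89% grade.

1. Compare the program with the clearing onset. Cooling from isotropic can rupture shells made with this grade and would require at least 98% hydrolysis, but the class stops 48 K short of clearing.
2. Put 5 wt% of the 87–89% PVA in both aqueous phases, because it is more surface-active and protects shells that remain cholesteric.
3. Make and anneal the shells in the cholesteric phase, so that they reflect uniformly.
4. Run the practical as written, since neither ramp approaches the transition.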